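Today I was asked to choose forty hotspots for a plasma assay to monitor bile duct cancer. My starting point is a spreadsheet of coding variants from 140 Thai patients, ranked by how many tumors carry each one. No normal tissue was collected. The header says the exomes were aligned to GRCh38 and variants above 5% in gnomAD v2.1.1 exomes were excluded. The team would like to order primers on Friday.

Ranking by recurrence will favor any common inherited allele that escaped exclusion, and such a target would stay positive in plasma whatever the tumor did. That old release can lack very common alleles altogether, so I need to rebuild the list before picking anything.

I will normalize the original calls and attach ancestry-matched frequencies from current gnomAD exomes and genomes, ExAC, 1000 Genomes and a Thai panel. Exceeding 5% in any one means exclusion. An empty field stays unknown.

I should allow for tens of percent more exclusions from the exome update, though that is not established for Thai samples. Running both releases on these calls will tell me: 100 × (new removed − old removed) / old removed. To avoid discarding a real hotspot, I will read the quality flags and allele numbers behind new exclusions.

Then I will check my shortlist against another regional resource and flag sites where most carriers have allele fractions of 40–60%. I will also request matched blood, since only normal tissue can confirm that a target is somatic.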